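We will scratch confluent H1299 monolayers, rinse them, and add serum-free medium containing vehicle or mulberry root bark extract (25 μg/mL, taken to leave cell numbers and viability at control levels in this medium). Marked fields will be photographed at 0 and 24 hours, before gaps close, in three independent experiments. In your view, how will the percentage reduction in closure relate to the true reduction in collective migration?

A scratch assay measures how much cleared area a cell sheet reoccupies. Over 24 hours, closure comes mainly from cells at the edge spreading and crawling forward, with those behind following. Cell division can contribute by supplying extra cells, and cell death can hold closure back. Photographing marked fields gives each wound its own starting area, and stopping before the gaps close keeps the control from reaching a ceiling that would hide part of the difference.

The natural question is whether the extract could reduce closure merely by slowing division, since H1299 cells can double in roughly a day in full medium. For that to happen, treated cultures would have to end up with appreciably fewer cells than controls. Here, 25 μg/mL is taken to leave both cell number and viability at control levels in the very medium used for the assay, so that explanation is excluded. Confluence and serum withdrawal also restrain division in both groups. Whatever proliferation remains is shared, and its small contribution to closure would, if anything, slightly dilute the percentage inhibition. It would not create an apparent effect on migration, and adding a division blocker such as mitomycin C is unnecessary.

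The percentage reduction in closure should therefore approximately equal the true reduction in collective migration over those 24 hours. For each field, subtract the final gap area from the initial area, then compare the mean area covered under extract with that under vehicle, using fields of equal wound length. If closure is expressed as a percentage of the starting gap, the scratches should have similar widths. Treat the three independent experiments as the replicates.

For example, if vehicle-treated cells close 60% of the gap and extract-treated cells close 30%, closure has fallen by half, and it is fair to report about 50% inhibition of collective migration.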